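Sorting for cells that carry the surface marker A2B5 and lack PSA-NCAM is meant to isolate glial progenitors. It works in spinal cord, but in embryonic rat dorsal forebrain, neurons meet the same rule and make up most of the harvest. A rule proven in one setting can admit other cells elsewhere.

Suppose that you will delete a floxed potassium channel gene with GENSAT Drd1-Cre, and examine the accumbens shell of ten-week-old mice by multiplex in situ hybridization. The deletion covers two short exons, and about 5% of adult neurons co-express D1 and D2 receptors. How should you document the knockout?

Here too, one marker defines the target, and its exclusivity is known only in adults. Unexamined stages may bring in other cells.

| Part | Sort | Knockout |
|---|---|---|
| Selector | Surface profile | Drd1-Cre |
| Basis for trust | Spinal cord | Adult receptor pattern |
| Unintended cells | Neurons | D2 neurons |
| False attribution | Neuronal RNA to glia | Combined loss to D1 alone |

Unlike a sort, recombination records a cell's whole past. This driver can remove a floxed gene's mRNA from most shell D2 neurons, possibly through developmental Cre expression. The evidence covers only one gene, so measure yours.

Process conditional, Cre-negative and germline-null sections together, co-labeling Drd1 and Drd2. Never use the conditional's D2 cells as the normal reference. The null supplies the floor, since a probe aimed at deleted exons can still score about a fifth of null cells positive. For each cell type, calculate retention from positive fractions as (conditional − null) / (Cre-negative − null). Report selective deletion only if D1 retention approaches zero and D2 retention approaches 100%.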